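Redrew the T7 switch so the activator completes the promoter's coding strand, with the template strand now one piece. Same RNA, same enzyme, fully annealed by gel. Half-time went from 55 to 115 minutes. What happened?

Most likely, moving the nick to the coding (non-template) strand slowed transcription. At the usual -12 junction, a template-strand nick costs little, whereas a coding-strand nick can roughly double the response time even when fully annealed. Weaker polymerase binding may be why, but that's unproven. For speed, return to the original layout, with the coding strand continuous and the activator completing the template strand.

If your junction is elsewhere, or you need the new layout, consider these too:

1. The new junction is in a sensitive position. The polymerase recognizes duplex from about -17 to -5, so check for a gap or flap there. You could try moving the junction to around -4 or further downstream, with the activator covering the whole recognition region, then remeasure rate and leak.
2. The upstream end frays. If the duplex now stops at -17, add about five GC-rich base pairs.
3. The redraw left the transcribed region single-stranded. T7 can copy that, but template folding or RNA pairing with it can reduce usable output. Add the complementary strand.
4. There is less active template than you think. Requantify the new oligos and have the long strand PAGE-purified, since damaged strands still anneal.

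To check, run the old switch, the new one and your new template annealed to a full-length coding strand, all at equal concentration from one master mix. Compare early slopes. A fast full duplex points to the nick or the first three, while a slow one implicates the template oligo. If the old switch has also slowed, replace the reagents.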